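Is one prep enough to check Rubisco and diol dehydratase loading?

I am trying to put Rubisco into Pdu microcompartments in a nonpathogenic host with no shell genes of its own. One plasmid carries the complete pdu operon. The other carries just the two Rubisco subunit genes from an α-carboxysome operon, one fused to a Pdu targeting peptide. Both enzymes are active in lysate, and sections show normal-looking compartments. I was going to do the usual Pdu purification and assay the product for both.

Yes, go ahead. You would need to divide the culture between two purifications if the cells assembled α-carboxysomes alongside Pdu compartments, since either procedure can miss the other population. Your second plasmid supplies only the enzyme, with no carboxysome shell or scaffold. The only compartments available are Pdu compartments, and your method is meant for those.

Lyse gently with B-PER II and lysozyme in the usual high-salt propanediol buffer. Remove debris at 12,000 × g for 10 minutes, then collect the compartments at 20,000 × g for 20 minutes. Wash, resuspend and clear them as normal. Assay both enzymes, keeping some lysate and supernatant for comparison, and look at the particles by electron microscopy.

Include the ordinary targeting controls. Untagged Rubisco tells you whether recovery depends on the peptide, and tagged Rubisco without shells tells you whether the fusion simply aggregates and pellets. If you recover intact, dehydratase-positive compartments while Rubisco stays in the supernatant, poor loading is the sensible reading.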